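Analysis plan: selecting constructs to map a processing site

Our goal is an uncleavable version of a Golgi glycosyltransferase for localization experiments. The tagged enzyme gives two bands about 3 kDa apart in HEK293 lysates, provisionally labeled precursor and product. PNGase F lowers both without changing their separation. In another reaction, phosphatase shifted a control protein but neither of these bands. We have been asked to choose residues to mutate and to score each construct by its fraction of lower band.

A mutant panel ordered now could target a cleavage that never happens, and its "fraction processed" could really measure phosphorylation. An N-glycoprotein doublet can resist both single digests yet merge when the enzymes are combined. The shifted control establishes only that the phosphatase worked on that control.

Construct selection will therefore wait for one blot. We will denature lysate containing protease inhibitors but no phosphatase inhibitors, add nonionic detergent, and set up matched mock, phosphatase, PNGase F, and combined reactions. Deglycosylation will precede phosphatase and its cofactors. The decision rests on the combined lane against PNGase F alone.

If the pair merges, retains its total signal, and stays separate when phosphatase is inhibited, we will drop the precursor and product labels. We will then map phosphosites by mass spectrometry before choosing mutations.

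If the pair survives complete digestion, cleavage mapping will proceed, with O-glycosylation, alternative initiation, and resistant phosphate kept as alternatives. The frequency of this false negative is unknown, so neither outcome is assumed.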